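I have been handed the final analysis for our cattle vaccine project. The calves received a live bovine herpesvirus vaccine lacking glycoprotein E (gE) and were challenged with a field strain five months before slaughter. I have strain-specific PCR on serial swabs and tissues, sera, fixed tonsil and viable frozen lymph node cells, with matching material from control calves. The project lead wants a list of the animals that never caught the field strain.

I could list the PCR-negative calves, but five months is long enough for an infection to have been suppressed below detection. I need a record that lasts. Only the field strain makes gE, so that protein is my marker.

Alongside gE serology, I will stimulate node cells with overlapping gE peptides, omitting anything the vaccine still encodes. I will stain for cytokines and subtract the medium-only percentage. Vaccinated, unchallenged calves will show me where background ends.

I will also stain tonsil for gE and score it blind against uninfected, vaccine-only and challenge-only tissue. Calves with blank sections still need the T cell test, because memory can outlast protein.

My list therefore needs three headings: overt infection, probable controlled or cleared infection, and no evidence of infection. Calves with only reproducible traces go under the second. The third requires valid negatives throughout and no antibody boost, so incomplete cases stay indeterminate.

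I am borrowing this approach from limited macaque evidence, and its accuracy is unknown. Traces will not prove continuing replication, nor will their absence prove sterilising immunity.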